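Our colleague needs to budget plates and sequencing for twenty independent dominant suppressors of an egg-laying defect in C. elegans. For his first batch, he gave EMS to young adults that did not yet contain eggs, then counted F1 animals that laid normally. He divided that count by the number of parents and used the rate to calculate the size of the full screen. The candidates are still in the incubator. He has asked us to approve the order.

**Review:** The order should wait, because it assumes that each rescued F1 will found a separate strain. After adult treatment, most may fail to transmit. EMS damage can persist through several divisions before becoming a mutation, apparently producing F1s with rescued tissues and nonmutant germlines. Using adults without eggs does not prevent this.

He should repeat the small batch with synchronized L2 parents, whose germlines still have many divisions ahead. He should split them among many plates, single several candidates per positive plate, and look for normal egg laying in each F2 brood. Sibling clusters should generally be modest, and counting one line per plate prevents duplication.

The budget then follows from two calculations.

Yield = independent heritable lines ÷ treated parents.

Parents required = 20 ÷ yield.

He should add a generous margin, since a rate based on few lines is imprecise and the size of the stage effect is not well established across strains. Scoring the offspring of his existing candidates will reveal his own losses. Only confirmed lines should be sent for sequencing.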